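Pulsed-field gels are meant to size and count large DNA molecules, such as bacterial plasmids. But a circular plasmid, opened by an enzyme so that it can migrate, may land on a linear one of similar length. Two plasmids are then counted as one.

Sizing columns for proteins are similarly ambiguous. Because passage depends on shape and stability as well as mass, six subunits can emerge where four are expected, apparently confirming a published structure. In each method, one position can mean different things.

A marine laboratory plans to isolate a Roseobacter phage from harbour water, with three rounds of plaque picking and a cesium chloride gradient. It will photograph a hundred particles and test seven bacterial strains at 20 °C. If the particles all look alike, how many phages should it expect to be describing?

The count depends on physical resemblance, which merges anything sufficiently alike and so gives a minimum. The gradient stands where the gel or column stood, and a companion phage would be the hidden plasmid. Expect at least one phage, and a host list that might combine several.

Freshwater cyanophages with distinct genomes and matching shapes can persist jointly through this whole routine, reappearing together in single plaques. The explanation is unknown, and for harbour phages it is a possibility to test.

The laboratory should credit hosts to the stock until it has sequenced nuclease-treated particles, assembled the reads de novo and inspected every viral contig. If several genomes emerge, PCR specific to each, on fresh single-plaque lysates, should reveal whether they separate. Lysates with one marker can then be propagated, resequenced and tested for hosts of their own.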